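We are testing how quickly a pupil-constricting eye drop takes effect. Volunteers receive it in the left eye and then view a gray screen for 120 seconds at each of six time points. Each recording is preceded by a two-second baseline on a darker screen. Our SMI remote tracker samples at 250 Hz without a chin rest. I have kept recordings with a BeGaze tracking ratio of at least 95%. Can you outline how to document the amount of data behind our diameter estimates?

Your 95% cutoff is only a first screen and guarantees no minimum amount of data. SMI does not deduct samples labeled as blinks, and apparently lets a blink last indefinitely. A long dropout can therefore leave the ratio nearly perfect. The essential job is to measure coverage and blink lengths directly in the treated eye.

1. Export raw timestamps, pupil diameters and event labels for both eyes. Base decisions on the left, which can lose signal while the right is still tracked.

2. Before smoothing or filling gaps, count samples with a diameter above zero and no blink label. Measured seconds equal that count divided by 250. Coverage equals measured seconds divided by 120.

3. Find the longest blink in each recording and exclude the recording if it exceeds 5,000 ms. This is lenient, as true blinks take a few hundred milliseconds. Review coverage as well, because short gaps add up.

4. Judge each baseline separately, requiring at least 200 valid samples and no blink above 500 ms. An error here carries into every corrected value.

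5. Delete 100 ms before and after each blink, complete your other cleaning, and count again to get usable seconds.

6. Plot coverage against the tracking ratio. Where they diverge, view both pupil traces with blink labels overlaid. Brief gaps in both eyes look like real blinks, while prolonged or one-sided gaps point to tracking loss.

7. Report median and minimum measured and usable seconds for retained recordings, and the number removed by each rule.

Be prepared to lose a sizable share of the recordings you have kept. Evidence for this problem is limited to head-free RED250 data, and its typical size is unknown. Your plot will show how much it matters here, and your own blink and coverage distributions should guide the final thresholds.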